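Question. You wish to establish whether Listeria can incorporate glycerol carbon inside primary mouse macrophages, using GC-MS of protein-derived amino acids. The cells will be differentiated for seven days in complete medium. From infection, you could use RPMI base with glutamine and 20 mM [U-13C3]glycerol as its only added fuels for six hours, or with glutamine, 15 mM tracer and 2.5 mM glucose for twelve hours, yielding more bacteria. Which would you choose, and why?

Model answer. Both designs rely on a living intermediary to deliver the label, but one also gives that intermediary a fuel it favours. Favoured fuels can suppress the uptake of others, so a small addition may cost far more signal than simple dilution would suggest.

The intermediary here is the macrophage. The twelve-hour design could produce thriving cells and plenty of bacterial protein with no label in it, inviting the false conclusion that glycerol is not used. In J774A.1 macrophages, that very mixture of 15 mM glycerol and 2.5 mM glucose labels neither host nor Listeria amino acids. Reduced uptake is a likely but unmeasured explanation, and for primary cells the failure remains a suspicion.

I would choose the six-hour design. I would keep glucose throughout differentiation, wash it away at infection, and supply 20 mM labelled glycerol with 2 mM glutamine in glucose-free medium from then on. A pilot should include a glucose-fed infection with the same tracer and harvest time, to show whether glucose blocks labelling in these cells and whether withdrawal reduces viability or bacterial counts. Because glycerol is a poor substitute for glucose, I would protect the macrophages by holding to about six hours, and pool more dishes if material is short.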